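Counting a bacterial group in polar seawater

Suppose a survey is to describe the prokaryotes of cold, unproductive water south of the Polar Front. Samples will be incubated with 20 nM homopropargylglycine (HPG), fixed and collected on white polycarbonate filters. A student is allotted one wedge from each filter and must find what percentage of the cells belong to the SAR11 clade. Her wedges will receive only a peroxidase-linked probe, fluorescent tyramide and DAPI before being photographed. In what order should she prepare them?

Embed the wedges in agarose first, and then carry out ordinary CARD-FISH on the membrane. The agarose holds cells in place through enzyme treatment and repeated washing.

A different order applies when HPG is to be detected by a click reaction. In aged seawater on white polycarbonate, embedding before clicking doubles the background. Counts of active cells in quiet water are therefore made by clicking bare filters with picolyl azide and copper protectant, then moving the cells to gelatine-coated glass. This student's wedges, however, receive only probe, tyramide and DAPI. Although her cells may contain HPG, they will never be clicked, so she has no reason to postpone embedding.

The procedure is as follows.

1. Dip each wedge in lukewarm 0.1% low-gelling-point agarose, dry it, and dehydrate it briefly in ethanol.
2. Permeabilise the cells with lysozyme so that the bulky enzyme-linked probe can enter, and rinse in water.
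3. Inactivate the cells' own peroxidases with dilute hydrochloric acid, and rinse again. These enzymes could otherwise deposit dye in cells that have bound no probe.
4. Hybridise with the SAR11 probe at the temperature and formamide concentration specified for it. Treat a spare piece with a nonsense probe to reveal nonspecific signal.
5. Wash in the matching warm buffer, and equilibrate in phosphate-buffered saline.
6. Incubate in darkness with fluorescent tyramide and dilute hydrogen peroxide, then wash thoroughly and dry.
7. Counterstain with DAPI, mount in antifade medium, and photograph randomly chosen fields in both channels.
8. Divide the number of cells showing both probe and DAPI signals by the total number of DAPI-stained cells, and multiply by 100.

The student should report this percentage for each sample, using wedges embedded at the very start.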